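Desthiobiotin, a small capture tag, can spoil a probe designed to crosslink to particular RNAs. When present during crosslinking, it raises unrelated capture enough to bury the target, probably because it or its linker sticks weakly to RNA.

I also read that sensors made from hinged proteins can fail when fluorescent proteins are inserted into their moving loops, probably through disturbed folding or closure. In both accounts, the means of detection alters the behaviour being detected.

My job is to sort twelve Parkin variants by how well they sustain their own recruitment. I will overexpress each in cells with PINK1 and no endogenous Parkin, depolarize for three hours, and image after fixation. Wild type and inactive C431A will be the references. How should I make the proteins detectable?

Whatever I attach becomes part of every variant, and could add contacts or obstruct them. The RNA probe is the nearer match, although the extra binding that threatens me is between tags. It could make a dead ligase score as competent.

Dimeric GST and oligomeric Ash both let C431A accumulate without the usual feedback of ubiquitin deposition and phosphorylation, probably because molecules docked on phospho-ubiquitin bring their partners. I will reserve that multivalency for trapping transient E2 interactions. For this panel I will check the tag's oligomeric state, and HA meets the need. I will score over 100 cells per variant in each of three experiments, with vehicle controls, and require HA-C431A to stay largely cytosolic before ranking anything.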